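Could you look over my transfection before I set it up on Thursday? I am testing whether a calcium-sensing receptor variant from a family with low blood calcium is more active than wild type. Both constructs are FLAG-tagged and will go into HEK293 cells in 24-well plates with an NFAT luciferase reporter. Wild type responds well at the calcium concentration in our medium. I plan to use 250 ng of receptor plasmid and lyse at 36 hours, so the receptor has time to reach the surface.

The change that matters most is to harvest about 9 hours after the mix goes on. A surface receptor can drive a reporter sooner than you might expect. With plenty of plasmid and a day or more of expression, your wild type may reach the same maximum as the variant, concealing a difference as large as threefold.

1. For the early harvest, use 100 ng of receptor plasmid and 100 ng of reporter per well, and include empty-vector controls.
2. If you have spare cells, add a 24-hour plate with roughly 6, 12, 25, 50 and 100 ng of receptor, continuing upward if there is no plateau. Keep reporter and total DNA unchanged. Simply halving your dose may leave you saturated.
3. Within each condition, calculate induction over empty vector, then the variant-to-wild-type ratio.
4. Rely on conditions where both receptors clearly beat the control and more time or DNA still raises the signal. Blot for FLAG there to confirm equal expression.

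The timing is borrowed from narrow evidence in another system, so extend it a little if your readings sit near background. Quote each ratio with its hour and dose.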